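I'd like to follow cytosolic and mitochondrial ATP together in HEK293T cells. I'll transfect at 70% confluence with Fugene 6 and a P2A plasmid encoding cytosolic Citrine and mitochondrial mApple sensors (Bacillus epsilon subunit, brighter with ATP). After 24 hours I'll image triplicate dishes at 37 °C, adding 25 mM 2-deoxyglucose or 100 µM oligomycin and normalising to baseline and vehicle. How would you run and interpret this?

Let's start with whether the sensors disturb what we're measuring. The epsilon subunit binds ATP without hydrolysing it, and roughly micromolar sensor barely buffers millimolar ATP. Heavy mitochondrial import could stress cells, but is unlikely to dominate at 24 hours if we choose moderate expressers with normal mitochondria.

Next, both fluorophores respond to pH, which vehicle normalisation won't correct. That matters mainly for small changes, so we'd check those with a pH reporter or ATP-insensitive sensor. Also, 100 µM oligomycin far exceeds what ATP synthase inhibition needs and invites off-target effects, so we'd include roughly 1 to 5 µM to confirm the response.

So we can go ahead. We confirm localisation, record five to ten minutes of baseline in buffered medium with known glucose, add warmed drug or matched vehicle, and image both channels sequentially every minute for 30 to 60 minutes. We subtract background and normalise each cell to baseline, then to vehicle. With 2-deoxyglucose, we expect cytosolic signal to fall, probably with mitochondrial signal following, though more weakly in high glucose. With oligomycin, we expect mitochondrial signal to fall while glycolysis largely sustains the cytosol. We read these as relative changes within each compartment, since the two colours' brightnesses can't be compared as ATP concentrations.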